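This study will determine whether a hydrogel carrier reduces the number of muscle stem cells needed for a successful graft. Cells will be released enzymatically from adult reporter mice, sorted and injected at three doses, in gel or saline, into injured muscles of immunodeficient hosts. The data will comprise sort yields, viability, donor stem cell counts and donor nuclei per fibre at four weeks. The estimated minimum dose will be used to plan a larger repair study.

Dose estimates will depend on the condition of the injected cells. Tissue digestion activates p38 and JNK and impairs engraftment even without culture. Giving both arms the same long digest would therefore risk inflating both dose estimates, and statistical adjustment could not recover the lost potency.

Preparations will qualify for analysis only if they meet two conditions. Both kinases must have been inhibited from harvest onwards, with 10 µM SB202190 and 2.5 µM SP600125 in every solution except harvest medium and washes, which receive one-tenth as much. Digestion must have lasted about 40 minutes, with liberated cells removed to ice-cold, inhibitor-containing buffer at the midpoint and the enzyme solution replaced.

Because support for the engraftment benefit is limited, a pilot will include DMSO-only isolations and grafts. We will check for reduced phospho-HSP27 and phospho-c-JUN at the end of digestion. Fos induction will not be grounds for exclusion, since the drugs do not prevent it.

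We will then model engraftment against log dose and carrier, with preparation as a random effect. The resulting minimum doses will apply only to cells isolated this way.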